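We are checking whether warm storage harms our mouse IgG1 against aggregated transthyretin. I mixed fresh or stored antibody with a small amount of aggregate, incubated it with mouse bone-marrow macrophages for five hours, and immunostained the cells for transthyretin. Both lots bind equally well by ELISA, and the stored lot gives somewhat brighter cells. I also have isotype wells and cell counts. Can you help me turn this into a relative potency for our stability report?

Do not credit the stored lot with higher potency yet. Your macrophages had five hours to digest aggregate while taking it in, and you stained the remainder. If storage weakened Fcγ receptor binding, complexes might still enter but be cleared less well. That would brighten cells while leaving antigen binding intact. This can happen with effectorless antibodies and tau in microglia, but it needs testing in your system.

1. Titrate both lots in three macrophage preparations, detecting with a non-mouse antibody against a distant epitope.
2. Divide above-background spot area per viable cell by the matching isotype value, and call this R.
3. In parallel, add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml.
4. Titrate chloroquine from one hour beforehand, with and without antibody. Rescue implicates lysosomes, although it gives no clean measure of uptake.

If fresh antibody pushes R below 1 and blockade reverses this, compare the lots by their dose curves for 1 − R. Brighter cells would then indicate lost activity. If those controls fail, hold off reporting clearance potency from this stain.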